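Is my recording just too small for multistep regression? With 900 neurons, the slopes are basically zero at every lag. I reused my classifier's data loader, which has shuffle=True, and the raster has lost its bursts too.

The shuffling is almost certainly the cause, and 900 neurons is plenty. Multistep regression measures how activity at one time predicts activity a given number of frames later. If the loader randomises frame order, every slope falls to about zero and bursts are scattered across the raster, exactly as you describe.

Set shuffle=False, or preferably bypass the loader and read the original array directly. Classifier pipelines can also contain random samplers, shuffled train/test splits and class balancing, any of which would disrupt the sequence. Check that the frame indices are consecutive and plot the raster again. If the bursts return, you have your confirmation. If you saved the shuffled output, regenerate it from the source.

Then sum activity across neurons to get one value per frame. Use deconvolved activity if these are calcium data, since indicator decay adds its own correlation. Compute the slopes out to several times the expected decay time, starting with a few seconds of lags, and fit an exponential with an offset. The decay time tau gives the branching estimate as m = exp(−dt/tau), where dt is the bin width. Report both, because m depends on the binning. Keep separate recordings as separate trials so that no lag spans a join. The mrestimator Python package handles the fitting and can bootstrap across trials.

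Should the slopes stay flat with the order restored, check that you summed over neurons rather than time, and that your bins are shorter than the bursts. Missing spikes at random lowers the slopes by a common factor but leaves their decay time intact, which is the point of this method. Summing a small, fixed set of neurons into slow frames can bias m downward, but that is unlikely to matter much with 900. Duration matters more here, and I'd want at least a few hundred decay times.

Keep the shuffled result, as it makes a useful negative control beside the real curve.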